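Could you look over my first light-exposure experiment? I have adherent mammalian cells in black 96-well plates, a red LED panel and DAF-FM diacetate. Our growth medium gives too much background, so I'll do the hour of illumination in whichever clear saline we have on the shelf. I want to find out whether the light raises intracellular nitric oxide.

Add 8 mM sodium pyruvate to Dulbecco's phosphate-buffered saline, and expose the cells in that at 37°C with 5 µM dye. Choosing a saline for clarity alone also changes what the cells can respire. With pyruvate, anticipate a modest increase, around 15%. Leave out the fuel and the effect can vanish, while succinate can turn it into a decrease of about a fifth.

That guidance rests on a single cell line, wavelength and probe, so begin with a pilot.

1. Put pyruvate, no substrate and any other fuel you want to use on one plate. Even glucose needs its own test.
2. Cover some wells of each buffer with foil as shams.
3. Read when the light goes off and repeatedly for several hours.
4. Compute 100 × (exposed − sham)/sham within each buffer and time, and show the raw values too.
5. Check specificity with a nitric oxide scavenger and lit dye without cells.

If faint shams accompany a flat or negative response, retest in pyruvate before adjusting the panel.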